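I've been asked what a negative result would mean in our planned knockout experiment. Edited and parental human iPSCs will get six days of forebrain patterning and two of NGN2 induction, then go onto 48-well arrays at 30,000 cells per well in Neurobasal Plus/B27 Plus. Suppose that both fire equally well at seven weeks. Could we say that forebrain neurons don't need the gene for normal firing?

That claim rests on an identity assigned early and assumed to survive a change of surroundings. Yet immature cells keep responding to cues after we stop deliberately supplying them, so the next medium can revise the earlier instruction.

Here the next medium is Plus, which at replating raises posterior genes and lowers TBR1, perhaps through retinoids. Such neurons still fire, so the recordings wouldn't warn me. If the gene matters only in forebrain cells, we could wrongly dismiss it. I could claim only that firing was unchanged in NGN2 neurons of uncertain region.

To say more, I must keep early Plus from undermining the patterning. I'll retain the six days before doxycycline, replate in standard Neurobasal with retinoid-free B27, and introduce Plus seven days later. At two weeks, both genotypes should show low HOXA1, with about 80% of cells positive for FOXG1 and for TBR1.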